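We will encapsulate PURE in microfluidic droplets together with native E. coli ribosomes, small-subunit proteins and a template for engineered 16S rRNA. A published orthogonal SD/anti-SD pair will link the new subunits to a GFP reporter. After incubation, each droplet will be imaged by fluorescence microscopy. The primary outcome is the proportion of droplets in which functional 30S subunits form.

The obvious analysis counts every green droplet as positive. However, wild-type ribosomes in bulk PURE give anywhere from no detectable orthogonal expression to about 10% of normal, depending on the laboratory, so we will not presume silence in droplets.

We will first image triplicate native-only emulsions at working concentration, carrying orthogonal or normal-SD reporters, beside no-30S blanks. If leak appears, we will try complementing both the standard strong SD and the anti-SD, then repeat this comparison. Scoring will begin once native-only orthogonal droplets match the blanks and matched-subunit droplets exceed them.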